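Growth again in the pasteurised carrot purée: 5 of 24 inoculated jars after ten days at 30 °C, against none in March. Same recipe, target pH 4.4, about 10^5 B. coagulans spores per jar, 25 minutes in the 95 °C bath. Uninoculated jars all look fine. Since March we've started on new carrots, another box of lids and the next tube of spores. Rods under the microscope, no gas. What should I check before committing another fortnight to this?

Check the actual pH first. Rods without gas fit B. coagulans, and 4.4 is close to its growth limit, so a small shift from the new carrots could explain five positives. Measure several uninoculated jars, since growth will have acidified the spoiled ones. If they read higher than in March, adjust the acid and confirm the pH 24 hours after processing. Anything above 4.6 also raises a botulism concern for real product.

The new spore tube is my second suspect, especially if it is from another crop. Ask whether it was cleaned the same way, since lighter washing leaves some Bacillus spores more heat resistant, though that is uncertain for B. coagulans in purée. Count it and compare survival at 95 °C with the March stock, if any remains. Correct the dose if it is high, but if the spores are tougher, the process needs more margin.

Third is slower heating from thicker purée, a cooler fill or a fuller bath. Log the cold spot in one jar within a full load. Lids are unlikely with clean controls, though plate a few because flat sour spoilage can be invisible. Streak the positives at 50 to 55 °C too, where growth would support their being your organism.

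These checks take about three days. Then rerun at measured pH 4.2 and 4.4, adding a longer hold as the fallback. Bear in mind that 0 versus 5 of 24 is only borderline statistically, so the process may have been marginal in March too.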